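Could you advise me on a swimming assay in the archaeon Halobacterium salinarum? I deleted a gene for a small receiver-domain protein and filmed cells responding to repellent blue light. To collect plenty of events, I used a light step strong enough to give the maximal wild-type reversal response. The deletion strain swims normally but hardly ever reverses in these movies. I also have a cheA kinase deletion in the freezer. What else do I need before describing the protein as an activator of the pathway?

Repeat the assay across light steps from zero through the wild-type plateau before assigning the protein a role. Losing an activator could explain your movies, but so could losing a brake. In Myxococcus, inhibitor mutants reverse more than wild type under weak stimulation and nearly stop under strong stimulation, probably from excess signal. One bright step cannot separate these explanations. Whether your archaeon behaves this way needs testing.

Run wild type, your mutant and the cheA deletion together, sampling closely around half the plateau intensity. Divide confirmed reversals by tracked time, using the same window after each step, and plot the rates without forcing a saturating fit. Look for a mutant curve that starts above wild type and crosses below it.

Then keep the bright step and weaken the pathway in the mutant, ideally by removing a nonessential amplifier, if one is known. Include that change alone as a control. Returning reversals support excess signal, whereas a shortage of signal predicts no rescue. Finally, if an activated receptor allele is available, substitute it for the light to exclude photodamage.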